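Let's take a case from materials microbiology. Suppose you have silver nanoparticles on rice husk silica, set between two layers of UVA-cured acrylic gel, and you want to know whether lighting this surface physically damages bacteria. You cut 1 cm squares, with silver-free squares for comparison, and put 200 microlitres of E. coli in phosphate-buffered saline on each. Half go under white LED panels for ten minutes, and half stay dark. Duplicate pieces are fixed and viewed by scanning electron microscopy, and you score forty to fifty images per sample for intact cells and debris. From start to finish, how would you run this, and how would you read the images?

We would read ruptured cells and debris on lit silver, with smooth rods elsewhere, as light-dependent damage. To look for this, we expose all four groups together, fix immediately in glutaraldehyde, rinse gently, dehydrate through ethanol, dry, sputter-coat and score randomly chosen fields blind, summarising each duplicate separately. Could preparation simply wash the cells away? It will remove some, but every square gets the same handling, dark silver shares the surface, and lit silver-free gel shares the illumination. Washing also would not selectively turn rods into fragments, and we are scoring debris as well as intact cells. If controls retain intact rods while lit silver carries wreckage, physical damage is the sound reading.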